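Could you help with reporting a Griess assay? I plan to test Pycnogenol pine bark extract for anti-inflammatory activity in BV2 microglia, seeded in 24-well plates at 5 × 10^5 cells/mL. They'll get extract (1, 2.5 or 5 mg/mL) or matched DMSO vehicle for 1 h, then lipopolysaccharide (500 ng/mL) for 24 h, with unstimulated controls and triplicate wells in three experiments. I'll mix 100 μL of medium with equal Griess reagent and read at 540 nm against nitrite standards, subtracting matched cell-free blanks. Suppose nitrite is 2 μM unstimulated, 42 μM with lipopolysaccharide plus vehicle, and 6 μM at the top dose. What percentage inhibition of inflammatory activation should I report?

I can do the arithmetic readily: lipopolysaccharide adds 40 μM nitrite, and only 4 μM of that remains at the top dose, a 90% reduction. But Griess reagent reports only the nitrite available to form dye. That depends on how many cells are alive, how much nitric oxide each makes, and whether anything intercepts it.

What would I see if the extract had no anti-inflammatory action but killed most of the cells? I would see nitrite near baseline, just as here. The top dose is 5,000 μg/mL, whereas polyphenol extracts are usually used on cells at tens of μg/mL. At milligram levels, procyanidins bind and precipitate proteins, damage membranes and can generate peroxide in medium. Losing roughly nine-tenths of the functioning cells would explain the entire result, and over 25 hours at this dose I think that is quite plausible. Even 1 mg/mL is suspect. Neither matched DMSO nor cell-free blanks would reveal it.

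I also wonder about lost signal, since polyphenols can scavenge nitric oxide and consume nitrite under the acidic Griess conditions. Here the extract's phenolic units are at roughly millimolar levels or above, against micromolar nitrite, so the loss could be substantial. Subtracting a blank corrects the extract's colour but cannot restore missing nitrite.

I would not report any percentage inhibition of inflammatory activation from these data. I would report 90% less lipopolysaccharide-induced nitrite signal at 5 mg/mL, probably due largely to cytotoxicity, with possible chemical interference. I would repeat at roughly 5 to 100 μg/mL, count live cells in the same wells, and check recovery of nitrite spiked into extract-containing medium. I would avoid relying on MTT, which polyphenols reduce directly. Inhibition can then be calculated at doses that preserve viability and recovery, ideally supported by reduced iNOS expression.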